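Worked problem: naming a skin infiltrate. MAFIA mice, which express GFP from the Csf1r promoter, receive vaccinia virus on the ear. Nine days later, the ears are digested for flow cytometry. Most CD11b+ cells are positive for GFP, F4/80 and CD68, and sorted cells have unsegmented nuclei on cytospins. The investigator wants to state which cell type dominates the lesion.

These observations cannot establish macrophage identity. In infected skin, Ly6G+ cells that are probably not monocyte-derived can show all four features and outnumber monocytes after the first week. Stain for Ly6G (clone 1A8) and Ly6C, and divide the CD11b+ singlets by these before reading the other markers. Ideally, check origin in separate CX3CR1 reporter mice, where absent signal argues against monocytes. Write "predominantly monocytes/macrophages" only if most cells are also Ly6G−. Until then, report CD11b+ myeloid cells and list their markers. The full overlap is documented in only one viral model, so measure its extent in your own tissue.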